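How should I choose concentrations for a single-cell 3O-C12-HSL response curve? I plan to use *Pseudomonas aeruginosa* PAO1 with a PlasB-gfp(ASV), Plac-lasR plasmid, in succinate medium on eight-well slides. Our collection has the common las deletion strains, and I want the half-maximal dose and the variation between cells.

Best answer: A half-maximum is defined by a maximum, and that belongs to the whole setup. Borrow someone else's range and you may cover only the slope, or only the ceiling. If your top dose is still on the slope, calling it 100% makes the cells seem more sensitive than they are.

For this signal, some setups saturate at tens of nanomolar while others are still climbing at 1 µM, for unknown reasons. Run solvent plus a logarithmic series from about 1 nM to at least 10 µM. Once you see it flatten, crowd your next doses around the midpoint.

Two things could spoil that pilot, although results vary among labs and you should check both. Plac-lasR may provide no detectable receptor activity, so pick ΔlasI with lasR intact unless you have shown complementation. GFP(ASV) may have a half-life around six hours and level off slowly, so watch low and high doses for six hours or more before fixing your endpoint.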